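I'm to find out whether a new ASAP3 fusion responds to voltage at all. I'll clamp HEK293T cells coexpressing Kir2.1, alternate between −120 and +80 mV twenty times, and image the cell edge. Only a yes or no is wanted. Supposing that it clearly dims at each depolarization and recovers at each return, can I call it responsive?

Bleaching comes to mind first, but it wouldn't reverse in time with twenty voltage steps. I also have a second protein sharing the reporter's membrane, where it could alter the reporter's behaviour. Kir2.1 does weaken ASAP3 and shift its midpoint positive, probably by contact, and may well do so to this fusion.

For that to fool me, my conclusion would have to rest on the size or position of the curve, or on a missing signal. I'm only asking whether a response exists, and supposing that I see one. Suppression could hide a working sensor, but couldn't make a dead one follow the command voltage. I'll use the cells as planned and, given that result, report yes.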